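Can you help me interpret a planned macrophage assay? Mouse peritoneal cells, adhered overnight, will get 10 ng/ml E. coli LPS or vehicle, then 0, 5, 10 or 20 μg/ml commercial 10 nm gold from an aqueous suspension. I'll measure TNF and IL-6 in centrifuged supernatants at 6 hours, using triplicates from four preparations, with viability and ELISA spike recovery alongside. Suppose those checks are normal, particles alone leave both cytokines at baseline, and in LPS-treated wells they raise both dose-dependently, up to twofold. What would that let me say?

Let's start with what the ELISA sees, which is cytokine that has accumulated in the medium and can still bind the antibodies. Gold could adsorb cytokine or add colour, and an ordinary spin won't remove 10 nm particles. But adsorption would lower the reading, the washes remove free gold, and we have normal spike recovery and baseline readings with particles alone. With viability also normal, we can take the rise as more cytokine released.

Now suppose the gold did nothing and the suspension simply carried endotoxin. Could that draw the same curve? We already have 10 ng/ml LPS in the well, and the response usually grows less than proportionally at that dose, so doubling it would take roughly another 10 ng/ml or more. These cells respond to well under 1 ng/ml, so that much contamination would light up the particle-only wells. They stay at baseline. Any trace that hides there would be a tiny addition to our deliberate dose and couldn't explain a twofold rise.

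The other thing we add with the gold is its suspending liquid. Commercial stocks can be dilute, so we should keep the added volume equal across doses, making it up with matching particle-free diluent. Citrate or modest dilution of the medium is an unlikely way to double both cytokines, and matching the liquid takes care of it.

So we could say that this gold preparation enhances LPS-induced TNF and IL-6 release from adherent mouse peritoneal cells, dose-dependently and by up to twofold at six hours, without inducing either cytokine by itself or reducing viability. Because the particles alone do nothing measurable, the combined effect is more than additive. We wouldn't yet know whether the gold changes cell signalling or helps deliver LPS to its receptors, but the potentiation stands either way.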